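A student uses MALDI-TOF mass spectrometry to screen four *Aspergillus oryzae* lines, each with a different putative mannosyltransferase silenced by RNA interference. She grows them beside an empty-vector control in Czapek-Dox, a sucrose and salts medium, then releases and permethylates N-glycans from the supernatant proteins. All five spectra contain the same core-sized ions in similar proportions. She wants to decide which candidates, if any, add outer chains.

**1. Can she eliminate any candidate?**

She cannot, because her control shows no outer chains for silencing to remove. Growth medium alone can cause this. Wild-type *A. fumigatus* produces detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, and no instrument can reveal the loss of something that was never made.

**2. How should she repeat the screen?**

She should first grow the control in several media, including Sabouraud, since the right conditions for her genes are unknown. She should scan well above the mass of Man9GlcNAc2 and process uninoculated media to identify foreign glycans. Once larger fungal glycans appear, she can compare all lines in one batch of that medium, with Czapek-Dox alongside. She should verify knockdown and check affected glycans by mannosidase digestion.

**3. What would constitutive expression add?**

Expressing each candidate from a promoter such as *gpdA* in the unsilenced host tests whether it can act. New glycans in Czapek-Dox would indicate a functional enzyme that is probably uninduced there. If nothing changes, she should check expression and consider overlapping enzymes before dismissing it.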